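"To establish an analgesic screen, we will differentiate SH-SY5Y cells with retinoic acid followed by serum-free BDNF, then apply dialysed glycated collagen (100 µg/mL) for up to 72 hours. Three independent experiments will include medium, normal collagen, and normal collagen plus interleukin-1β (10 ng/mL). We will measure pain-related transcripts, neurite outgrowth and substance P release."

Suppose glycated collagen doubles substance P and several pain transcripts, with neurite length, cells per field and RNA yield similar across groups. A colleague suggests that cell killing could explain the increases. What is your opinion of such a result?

Your colleague's mechanism is possible in principle, since dying cells can spill stored peptide and stressed survivors can change their transcription. But killing sufficient to double several transcripts by selecting a subpopulation would mean losing roughly half the cells. Leakage needs less death, but it would not itself raise mRNA, and injury sustained over 72 hours should shorten neurites, which are usually affected early. Your neurite lengths, cell counts and RNA yields all argue against that.

I also considered what else the preparation brings to the dish. Glycation leaves free sugar or reactive carbonyls, but dialysis removes most of these, along with the acid used to dissolve collagen, and a toxic remainder should have shown in those same measurements. Endotoxin would survive dialysis, but SH-SY5Y cells generally respond weakly to it, especially without the serum proteins that help present it. Retinoic acid, BDNF and serum withdrawal all affect survival and neuropeptide expression, but every group receives them.

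The surfaces deserve a thought too. In serum-free medium, added collagen can alter attachment and coat plastic, reducing adsorptive loss of substance P during culture and collection. That might raise recovery relative to medium alone, but normal collagen at the same concentration largely matches it, and better peptide recovery cannot explain higher transcripts.

I would therefore accept the result as a real response to glycated collagen, provided the doubling holds against normal collagen, and consider cell killing an unlikely explanation. An LDH measurement on the same supernatants would address leakage cheaply if your colleague wants it, but the interpretation need not wait for that. You can say that glycated collagen increases pain-related transcripts and substance P release without evident toxicity, which is a reasonable basis for trying reference analgesics in the screen.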